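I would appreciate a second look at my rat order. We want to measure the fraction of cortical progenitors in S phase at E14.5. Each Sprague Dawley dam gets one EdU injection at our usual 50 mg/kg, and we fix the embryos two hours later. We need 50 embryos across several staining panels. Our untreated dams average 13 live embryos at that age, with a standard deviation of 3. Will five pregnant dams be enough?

EdU damage builds up as labeled cells go through further divisions, so it needs time to affect litter size. When rats carry on for days and deliver, a single dose above roughly 25 mg/kg can mean fewer pups, and lowering it comes before buying more dams. Your embryos are fixed after two hours, well before such losses would develop. Keep your usual dose and use your untreated counts.

1. Take 13 live embryos per dam as the expected yield, with no deduction for treatment. Your records are for the same gestational age, so they apply directly.

2. Allow for ordinary variation between pregnancies. For about 95% assurance, you need the smallest n for which n × 13 − 1.645 × 3 × √n is at least 50. Four dams give about 42 and five give about 54, so five is right.

3. Make sure that the order means five confirmed pregnancies. Ask how the supplier dates them, so that E14.5 is counted from a sperm-positive day of E0.5.

4. Weigh each dam and inject 50 mg/kg. Space the injections so that every litter can be collected at two hours, because a longer interval can change the labeled fraction.

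5. Stain with your established click protocol. If you need one for permeabilized 50 µm floating sections, start with PBS and add 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide in sequence. Use it fresh for 30 minutes, following any in situ hybridization.

6. Check the first litter for a clear band of labeled nuclei in the proliferative zone near the ventricle. Distribute embryos from each dam across the panels, divide EdU-positive progenitors by all progenitors counted, and treat the litter as the independent unit.

You can place the order for five as planned.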